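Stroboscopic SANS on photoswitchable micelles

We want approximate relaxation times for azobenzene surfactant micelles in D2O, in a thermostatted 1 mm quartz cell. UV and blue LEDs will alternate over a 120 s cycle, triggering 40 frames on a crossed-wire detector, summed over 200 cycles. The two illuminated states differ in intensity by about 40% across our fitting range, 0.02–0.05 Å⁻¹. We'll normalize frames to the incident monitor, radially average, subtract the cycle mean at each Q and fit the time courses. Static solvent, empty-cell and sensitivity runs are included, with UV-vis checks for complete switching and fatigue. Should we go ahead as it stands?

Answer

Subtracting the cycle mean removes anything constant, including solvent and cell scattering, but keeps everything that repeats with the LEDs. Summing 200 cycles won't average that away, so I would look at whether any synchronous effect could compete with your 40% change.

The detector is one candidate. Wire chambers can pick up interference from switched LED drivers, and neither the incident monitor nor static backgrounds would reveal it. However, pickup would have to add or remove a substantial fraction of the micellar counts, and follow a smooth curve over several 3 s frames, to distort your fits. Switching spikes would mostly affect the boundary frames. With a modulation of a fraction of a percent I would want a cycled solvent blank, but at your amplitude it is hard to justify the beamtime.

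Heating also follows the lamps, since the dye turns most absorbed light into heat. In a thin, thermostatted cell at ordinary LED powers, though, the swing should be small, and alternating two sources makes it smaller than switching one on and off. Short of a phase boundary, which nothing here suggests, that won't move the scattering by anything like 40%. Neutron transmission should barely change either, because isomerization leaves the same atoms in the beam, so the incident monitor is adequate for normalization.

What does bear on the interpretation is that azobenzene absorbs strongly, and conversion through a millimetre of solution can be limited by photon supply. Your time constants will therefore combine photoconversion and micellar rearrangement, and describe the response under your particular illumination. That is still a useful approximate relaxation time, and the UV-vis checks already cover incomplete switching and drift from fatigue over the nearly seven hours. Twenty frames per half-cycle should suit responses from several seconds to a few tens of seconds.

Yes, go ahead as it stands. I am fairly confident that the time courses will reflect the micelles, and I wouldn't add any runs.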